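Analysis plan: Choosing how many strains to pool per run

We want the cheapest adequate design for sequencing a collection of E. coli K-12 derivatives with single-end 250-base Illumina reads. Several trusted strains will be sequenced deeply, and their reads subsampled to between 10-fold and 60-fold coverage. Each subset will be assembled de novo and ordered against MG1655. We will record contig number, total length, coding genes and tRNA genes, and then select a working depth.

We will select the depth at which contig number levels off. Recovery of all 86 tRNAs will not be a criterion, because no depth is likely to achieve it. Unpaired reads cannot cross longer repeats, so tandem tRNA arrays tend to be lost in their entirety, together with most tRNAs in rRNA operons. We anticipate roughly half the reference count throughout the series, even when length and coding gene totals look complete.

The tRNA count will have a separate check. We will scan the reference and the ordered sequences with one predictor. The provisional expectation will equal the reference total minus all tRNAs in rRNA operons and in repetitive arrays about 250 bases or longer. No representative copies will be retained, although a few genes may survive. We will refine this list against the observed contig breaks.

Expectations from 454 assemblies may not transfer exactly, so the final window will be centred on our trusted strains' median. Outliers will be aligned to the reference, and isolated tRNAs missing from unique sequence will be investigated.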